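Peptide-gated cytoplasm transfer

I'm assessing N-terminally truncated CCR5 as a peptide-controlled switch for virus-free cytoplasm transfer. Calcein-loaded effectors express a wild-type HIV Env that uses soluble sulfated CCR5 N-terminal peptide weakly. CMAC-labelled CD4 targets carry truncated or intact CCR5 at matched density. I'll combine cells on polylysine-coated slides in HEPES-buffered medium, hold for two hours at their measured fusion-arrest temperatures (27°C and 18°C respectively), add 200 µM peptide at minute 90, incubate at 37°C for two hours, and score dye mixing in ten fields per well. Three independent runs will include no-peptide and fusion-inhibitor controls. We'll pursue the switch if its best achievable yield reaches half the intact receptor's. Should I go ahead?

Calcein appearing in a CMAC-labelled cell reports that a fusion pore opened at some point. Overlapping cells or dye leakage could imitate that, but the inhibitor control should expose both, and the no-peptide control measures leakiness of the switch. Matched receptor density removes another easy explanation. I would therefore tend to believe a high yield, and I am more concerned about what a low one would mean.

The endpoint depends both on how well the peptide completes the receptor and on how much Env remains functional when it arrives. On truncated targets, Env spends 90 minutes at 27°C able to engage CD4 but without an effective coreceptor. What can the hold accomplish in that state? Its purpose is to let Env, CD4 and coreceptor assemble while fusion is blocked. The intact receptor gets two hours for this, but if truncated CCR5 needs peptide before Env can engage it, your switch gets only 30 minutes. For an Env that uses peptide weakly, engagement may well be slow. Skipping the hold or relying on the warm incubation is no safe substitute, because triggered Env may inactivate at 37°C before assembly finishes. You could therefore reject a usable switch with every control behaving properly.

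I would add the 200 µM peptide as you combine the cells and keep it present through both the two-hour 27°C hold and the two hours at 37°C. Check that your inhibitor, added just before warming, still blocks dye mixing, then apply the halfway criterion to that schedule.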